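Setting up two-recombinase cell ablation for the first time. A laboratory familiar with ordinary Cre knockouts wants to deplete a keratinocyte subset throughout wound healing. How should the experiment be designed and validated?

I would use two drivers whose expression overlaps only in your subset, with a diphtheria toxin receptor (DTR) allele behind two stop cassettes, ideally with a fluorescent reporter. Use Cre with Dre or Flp, and make at least one inducible, because recombination records a cell's whole history and wounding switches on genes in new keratinocytes. Unlike a knockout, recombination only makes cells susceptible, and the toxin sets the timing.

Map the labelling first, in intact and wounded skin without toxin. A typical induction is tamoxifen at 75 mg/kg daily for five days, followed by a two-week washout. Confirm DTR expression in the subset and its absence with either driver alone. Check oesophagus, tongue and forestomach too, since they share many keratinocyte drivers. Keep Cre and the DTR allele in separate parents where possible to avoid germline excision.

Next, pilot intraperitoneal toxin at roughly 5, 10 and 25 µg/kg on two consecutive days, with three mice per dose and single-use aliquots. Look for cleaved caspase-3 at 24 hours, and count survivors at three and seven days. Choose the lowest dose giving about 80 to 90% depletion, monitoring weight and skin integrity daily.

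For the experiment, start three days before wounding and redose every two to three days, adjusting to the recovery seen in your pilot. Unrecombined cells can refill the niche and will resist toxin, so verify depletion early, midway and late using an endogenous marker as well as the reporter. Refilling may require further tamoxifen, and neutralising antibodies can weaken toxin after about two weeks.

Compare with toxin-treated DTR littermates carrying each driver alone and vehicle-treated triple-positives, all given tamoxifen. If you can breed only one single-driver group, keep the broader driver, noting that the other driver's effects go unmatched. A pan-keratinocyte driver leaves the whole epidermis behind one stop, so even leak too faint to see could cause injury over repeated doses. Your allele may be tight, but check beforehand by running the full schedule in unwounded mice of that genotype, with and without toxin, and shorten the course if cell death rises. Include unwounded ablated skin, since killing itself causes inflammation. Make splinted 5 or 6 mm wounds in telogen skin, starting with around eight to ten mice per group balanced by sex, and measure re-epithelialisation histologically, blind to group.

If internal epithelia are targeted, switch to topical 4-hydroxytamoxifen. If one driver is already specific, ordinary Cre-dependent DTR saves considerable breeding.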